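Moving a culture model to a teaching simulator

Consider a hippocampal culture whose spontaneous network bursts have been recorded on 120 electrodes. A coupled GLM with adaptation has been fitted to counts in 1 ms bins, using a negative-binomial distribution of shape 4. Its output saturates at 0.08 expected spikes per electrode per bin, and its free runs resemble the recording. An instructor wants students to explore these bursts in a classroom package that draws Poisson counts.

The ceiling on the mean count, 0.08, is only one fiftieth of the shape parameter. For mean λ and shape r, negative-binomial variance exceeds Poisson variance by the factor 1 + λ/r, which here never passes 1.02. Even at the top of a burst, both distributions leave about 92% of bins empty.

The choice of sampler becomes important when λ approaches or exceeds r during bursts. Negative-binomial draws then contain many more runs of zeros, which appear to knock a saturated network out of its self-sustaining activity. Removing those gaps while retaining the weights tends to give frequent, prolonged bursts. This model never enters that range, so it has almost no extra noise to lose.

The ordinary transfer is therefore appropriate. Copy the biases, coupling filters, saturating function and adaptation terms unchanged, retain the 1 ms step, and draw each count from Poisson(λ). Neither a refit nor a custom sampler is needed. As after any transfer, let the model run on its own spikes and compare the duration, size, spacing and electrode order of its bursts with the recording.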